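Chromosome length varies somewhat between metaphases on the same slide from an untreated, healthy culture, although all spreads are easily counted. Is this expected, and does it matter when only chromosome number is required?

Yes, this is expected, and it doesn't matter for counting. Cells are caught at different stages of condensation, so those just entering mitosis have longer chromosomes. If you use colcemid or colchicine, those arrested longest will have the shortest.

Carry on with your current preparation. Choose intact, roughly circular spreads with few overlaps, and skip widely scattered ones, which may have lost chromosomes. About 20 metaphases usually establishes the modal number, or 30 to 50 if you are looking for mosaicism or a mixed population. Record the stage coordinates of any odd counts so you can recheck them.

Length would matter mainly for banding, where longer chromosomes show more detail.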